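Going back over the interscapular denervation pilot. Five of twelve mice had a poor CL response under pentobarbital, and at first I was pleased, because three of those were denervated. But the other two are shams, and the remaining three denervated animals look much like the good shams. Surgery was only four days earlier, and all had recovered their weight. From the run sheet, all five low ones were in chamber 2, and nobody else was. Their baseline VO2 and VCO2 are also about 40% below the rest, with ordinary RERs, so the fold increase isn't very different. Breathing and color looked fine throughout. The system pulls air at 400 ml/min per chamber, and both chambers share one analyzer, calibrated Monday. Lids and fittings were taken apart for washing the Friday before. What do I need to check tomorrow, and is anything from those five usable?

Chamber 2 is almost certainly under-reading, most likely from a leak introduced at reassembly. Both gases down 40% with normal RER and fold increase is a scaling error, and good readings from the other chamber clear the shared analyzer.

Start with chamber 2's lid, gasket and fittings, looking for a missing O-ring, cracked connector or misplaced tube. In a pull system, a small inward leak at the lid is usually harmless. Low readings mean that breath is escaping collection, as with a large gap or little draw through the chamber, or that room air is diluting the sample after the flow meter. So follow the sample line through the switching valve too. With the chamber empty, briefly block the inlet: flow should fall toward zero if everything up to the meter is tight.

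Next, check the 400 ml/min with an independent meter at the inlet and outlet, since a true flow near 670 would give the same error. Confirm the channel's flow setting in the software and that readings plateau after switching. If nothing shows, swap lids, then lines, and see which the fault follows. After the repair, bleed a known flow of CO2 into each chamber and look for recovery within about 5%. Failing that, run one resting mouse in both.

Do that recovery test once before you tighten anything as well, because it's your only chance to measure the error. The five absolute values aren't usable as they stand. Fold increases and RERs are reasonable pilot data if the traces are steady, since a constant proportional error cancels. I'd only rescale if the measured loss is reproducible, and wouldn't publish those values.

So far there's no sign of a denervation effect, which is expected: CL acts directly on adipocytes, four days allows limited loss of capacity, and other depots are intact. Confirm denervation by TH staining or norepinephrine content, and balance groups across chambers when you rerun.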